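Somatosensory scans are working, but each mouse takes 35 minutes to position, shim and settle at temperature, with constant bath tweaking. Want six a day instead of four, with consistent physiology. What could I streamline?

I'd tackle temperature first, because the bath tweaking probably costs you both time and consistency. Mice cool quickly during induction and positioning, and a water bath responds so slowly that you end up chasing it. Getting setup down to 15 to 20 minutes is a reasonable target.

1. Prevent the initial heat loss. Start the bath 30 minutes before the first mouse, warm the induction chamber and prep surface, and cover the animal promptly.
2. Stop adjusting the bath by hand. The best purchase is an MR-compatible warm-air heater with rectal feedback, set to 37 °C with an overtemperature cutoff. Enclose the mouse so the air stays near 36 °C, and leave the bath at a constant background setting. Without that budget, insulate the tubing and the mouse, find one setting that works, and make only small changes, five to ten minutes apart. Either way, check the skin contact over the pipes with a thin probe calibrated in the magnet. A floor alone must replace the lost heat through a small patch, which can become painfully hot at normal rectal temperature and might alter sensory responses. If it exceeds about 39 °C, cut heat loss further so the bath can run cooler.
3. Make positioning mechanical. Mark or fix the bite bar, coil and cradle positions, and pre-route the leads so that one localizer is enough.
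4. Start from a saved good shim, then run one automated field-map shim over a standard brain volume. Repeat it only if the linewidth misses your usual limit.
5. Shim and acquire anatomy while the mouse settles. Start functional runs at a fixed time after induction, once temperature has held within 0.5 °C of target for five minutes and breathing is steady.
6. Prepare syringes, electrodes and scan protocols beforehand, and use a separate warmed recovery cage. If changeover still limits you, a second cradle and a helper let you overlap animals, but induce the next mouse only just before its slot so anesthetic exposure stays equal.

Time each stage for one day to see where the minutes go. Six 20-minute setups take less time than your current four, but you still need room for two extra scans, so drop any sequences you never analyze. If you use medetomidine, keep your established delay after the bolus, and check in the first few mice that response amplitudes match your earlier data.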